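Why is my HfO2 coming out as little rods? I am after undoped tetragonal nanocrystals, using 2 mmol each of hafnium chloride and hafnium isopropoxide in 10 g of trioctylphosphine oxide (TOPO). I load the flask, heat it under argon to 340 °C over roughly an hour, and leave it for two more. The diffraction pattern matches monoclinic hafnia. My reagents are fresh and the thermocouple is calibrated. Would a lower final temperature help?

The gradual warm-up is the culprit, probably because monoclinic rods nucleate between 200 and 340 °C. Heat the degassed TOPO alone to 340 °C under argon, then tip in both solids, premixed dry in a glovebox, in one go. Stir hard, keep an argon counterflow, and use a shield and hood, since flammable, corrosive vapors evolve quickly. Skipping the climb gives tetragonal dots, which you should confirm by diffraction. You need not go cooler: adding at 390 °C keeps the tetragonal phase and makes the particles slightly smaller.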